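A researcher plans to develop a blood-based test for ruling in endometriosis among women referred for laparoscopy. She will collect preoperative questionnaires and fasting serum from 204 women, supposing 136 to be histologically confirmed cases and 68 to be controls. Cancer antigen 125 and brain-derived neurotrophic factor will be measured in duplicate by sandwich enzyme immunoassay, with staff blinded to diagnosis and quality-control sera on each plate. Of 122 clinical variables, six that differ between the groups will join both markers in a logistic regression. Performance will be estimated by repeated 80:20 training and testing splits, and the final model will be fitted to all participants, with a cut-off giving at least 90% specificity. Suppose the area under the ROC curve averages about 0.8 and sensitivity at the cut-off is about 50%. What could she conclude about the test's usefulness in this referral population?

I first ask what separates cases from controls besides endometriosis. Both come from the same referral stream and are sampled before surgery, so the controls should include the cysts and fibroids that also raise CA125. Serum BDNF depends on platelet release during clotting, but handling would have to differ by diagnosis to create discrimination, which seems unlikely here.

My larger concern is that the patients used for fitting differ from future ones by having shaped the model. Screening 122 variables before splitting leaks information, and repeated splits won't cancel that. The cut-off also rests on only about six false positives among 68 controls. Still, the two markers were chosen beforehand, the model is small, and real predictors such as pain and cyst history are likely to dominate. I'd roughly expect a few points of optimism.

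Would that matter? With two-thirds prevalence, 50% sensitivity and 90% specificity give a positive predictive value of about 91%. At 85% specificity it is 87%, and at 80% it is still 83%, so modest slippage weakens the test without erasing its value.

I think she can conclude that it is a promising rule-in test for these referrals, identifying about half the cases, pending validation of the fixed model and cut-off in new patients. It cannot rule out disease, since about half of the women testing negative would still have it.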